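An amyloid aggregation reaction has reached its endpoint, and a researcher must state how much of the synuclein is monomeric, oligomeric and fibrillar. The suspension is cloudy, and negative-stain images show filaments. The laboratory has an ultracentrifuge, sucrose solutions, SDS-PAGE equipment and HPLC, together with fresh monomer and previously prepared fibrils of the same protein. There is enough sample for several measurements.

Question 1. The usual approach is to run the entire reaction on a sucrose gradient and call the bottom layer fibril. Why can this overstate the fibril content?

Answer. Dense oligomers can finish in the same 50% layer, and imaging cannot divide its mass between the two forms. A short spin in ordinary buffer does distinguish them, because fibrils sediment while these oligomers remain in solution. That spin leaves monomer and oligomer mixed, however, so a gradient must follow it.

Question 2. What should the researcher do?

Answer. The order of the separations matters most.

1. Resuspend the sample without sonication. Set some aside for total protein and a comparison gradient.
2. Pellet a measured volume at 100,000g for 30 minutes in reaction buffer containing no sucrose.
3. Withdraw the supernatant and assay it and the reserved sample by HPLC or densitometry. Calculate s = supernatant concentration ÷ total concentration.
4. Without delay, layer the supernatant over 10–50% sucrose steps and centrifuge at 113,000g for 4 hours. Include separate gradients of unspun reaction, fresh monomer and preformed fibrils.
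5. Measure every fraction, down to the tube bottom, by SDS-PAGE, allowing for fraction volumes.
6. Locate the monomer zone from its control, usually at 10% sucrose or less. For the supernatant gradient, calculate m = protein in that zone ÷ all protein recovered. Anything deeper is oligomer.
7. Calculate fibril % = 100 × (1 − s), monomer % = 100 × s × m, and oligomer % = 100 × s × (1 − m).

Question 3. How should the result be checked and qualified?

Answer. The percentages always total 100, so compare the protein recovered with the amount loaded. Image the bottom fractions from both the unspun reaction and the supernatant. If the latter contains short fibrils, extend the first spin and confirm that it removes control fibrils. Image the pellet as well, and call it pelletable material unless it is clearly fibrillar.

Small or unstable oligomers may register as monomer. Support for hidden dense oligomers comes mostly from one γ-synuclein variant, so each sample needs testing and other proteins need the spin validated. When unspun reaction leaves the dense layers and tube bottom empty, the gradient suffices.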